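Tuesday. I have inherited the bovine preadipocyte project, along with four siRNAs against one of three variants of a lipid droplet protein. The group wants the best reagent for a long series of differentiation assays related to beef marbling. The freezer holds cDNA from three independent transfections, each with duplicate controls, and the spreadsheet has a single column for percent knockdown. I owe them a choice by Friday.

One column won't settle this. I am tempted to pencil in 100% for both unmatched variants, but siblings often climb with one siRNA and sink with another, repeatably. They usually move less than the target, so I am probably choosing among differently skewed mixtures. I have no basis for guessing sizes in cattle cells.

I'll amplify all three variants from every sample, calculate 2^(−ΔΔCt), and divide the target's level by each sibling's. I'll trust shifts that recur beyond control scatter. Any siRNA I shortlist must lower the target against control and against both siblings.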